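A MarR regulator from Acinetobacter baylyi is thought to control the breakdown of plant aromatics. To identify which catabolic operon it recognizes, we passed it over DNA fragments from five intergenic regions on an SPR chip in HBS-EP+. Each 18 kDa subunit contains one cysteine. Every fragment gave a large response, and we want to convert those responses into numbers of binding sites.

Counting sites now could mistake linked protein for extra operators. SPR measures mass, so one dimer per fragment gives Rmax = DNA response × (dimer mass/fragment mass) × 0.78. If a fraction θ of fragments carries n dimers, response/Rmax = nθ. One cysteine per subunit can bridge dimers, raising n enough to make sparse, nonspecific binding look strong.

Therefore, before changing concentration, salt or competitor, pre-reduce the protein and repeat with fresh 1 mM DTT throughout. This mechanism is inferred from one protein, so check whether binding narrows to a few fragments.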